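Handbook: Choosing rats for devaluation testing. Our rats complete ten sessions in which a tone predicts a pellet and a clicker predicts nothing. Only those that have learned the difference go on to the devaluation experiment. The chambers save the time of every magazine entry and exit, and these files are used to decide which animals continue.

Selecting on magazine time is customary, but it discards learners that instead visit more often or arrive sooner.

1. Report entries, time and reversed latency (cue length minus latency), because the clearest measure varies with rat, cohort and training. Empty trials score zero.
2. Z-score each measure within each rat, pooling trials across cues and sessions to preserve their differences.
3. Compute each rat's own first principal component, signed toward approach, to capture its style. Compare scores between cues.
4. Exclude a rat only if every measure shows no discrimination, since any one can miss learning.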